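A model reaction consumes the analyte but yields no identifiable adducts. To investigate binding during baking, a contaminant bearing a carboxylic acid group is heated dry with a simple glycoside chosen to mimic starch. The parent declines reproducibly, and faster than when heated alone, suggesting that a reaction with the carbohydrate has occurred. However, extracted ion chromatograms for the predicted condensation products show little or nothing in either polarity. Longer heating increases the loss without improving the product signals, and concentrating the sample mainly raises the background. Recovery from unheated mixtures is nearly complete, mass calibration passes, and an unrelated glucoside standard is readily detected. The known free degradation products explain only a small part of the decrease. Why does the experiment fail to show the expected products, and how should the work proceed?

The glycoside may be a poor starch mimic. For unknown reasons, methyl glucoside can consume citrinin while yielding barely any identifiable adducts, although starch binds it. Your acid may differ, so heat it with starch itself and digest with alpha-amylase before LC-MS. Parent loss alone does not prove binding.

The predicted masses may also be wrong, since the acid may decarboxylate before or after coupling, as citrinin does. Compare high-resolution full scans of each mixture with its components treated identically alone, using early time points. Search for condensation products (with one to three glucose units in digests) minus CO2 (43.990), further water (18.011) or any aglycone, then use MS/MS to find unpredicted features sharing fragments with the parent or its degradants. Heating with labelled glucose or glycoside can confirm them.

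Alternatively, the products may fragment in the source or become insoluble oligomers. Parent fragments at new retention times suggest the former, so soften the source. Brown residue suggests the latter, so heat more gently and hydrolyse the residue. If neither helps, scale up and isolate new UV peaks for NMR.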